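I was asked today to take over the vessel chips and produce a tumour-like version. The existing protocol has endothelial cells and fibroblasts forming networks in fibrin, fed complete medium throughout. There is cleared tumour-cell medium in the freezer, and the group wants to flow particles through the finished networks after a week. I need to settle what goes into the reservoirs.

My instinct is to mix the media equally, but that would probably keep the vessels growing and widening until flow became erratic. Titrating by a marker in wells would mislead me, because expression keeps climbing at doses that ruin perfusion. I need to judge this on the chip.

I'll start at one-third from hour 48. Each 3 mL will contain 1 mL tumour medium and 2 mL fresh medium, with the retained supplements at 1.5 times normal in the fresh part. VEGF and FGF come out at hour 24, controls included, since this dose was established without them.

I can't assume withdrawal is best here, though. Some labs get open, unconditioned networks while keeping both factors. I'll therefore run four arms, crossing the two schedules with tumour medium or matched cell-free medium.

On day seven I'll compare shape and 70 kDa dextran transit. A little fragmentation on day five won't worry me. The dose guidance is thin, so detached gels or blocked dextran will send me lower.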